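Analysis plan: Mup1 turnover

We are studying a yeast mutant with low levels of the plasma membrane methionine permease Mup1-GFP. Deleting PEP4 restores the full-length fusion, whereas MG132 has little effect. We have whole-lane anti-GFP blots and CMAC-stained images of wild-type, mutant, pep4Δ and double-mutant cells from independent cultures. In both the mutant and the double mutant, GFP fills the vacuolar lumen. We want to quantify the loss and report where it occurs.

Data like these arise when a permease is ubiquitinated, endocytosed and sorted into the vacuole. Proteases there digest the permease but leave the resistant GFP. Without Pep4, delivery continues and the intact fusion builds up inside.

Rescue by PEP4 deletion can mislead when the recovered protein stays in the cytoplasm with no sign of delivery, particularly if it is soluble and nutrient-regulated. The deletion may then act indirectly, perhaps through nutrient signaling. Here, a membrane cargo is visible in the lumen with and without Pep4, so we will use the standard interpretation and analysis.

1. We will measure the full-length band and the free GFP band near 27 kDa on unsaturated exposures, subtracting local background.

2. We will normalize the full-length signal to total protein in the lane and express it relative to wild type on the same blot. MG132-treated samples will be compared with their vehicle controls.

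3. For each lane, we will calculate free GFP / (free GFP + full-length fusion). We expect this fraction to be higher in the mutant than in wild type and to drop when Pep4 is absent.

4. We will outline vacuoles in the CMAC channel and calculate the share of each cell's background-corrected GFP signal that lies within them, using identical settings for all strains.

5. We will average the cell measurements within each culture and treat cultures as the replicates. For both blots and images, we will report differences with confidence intervals for mutant versus wild type and for double mutant versus mutant.

With the expected Pep4-dependent release of GFP, we will state that Mup1-GFP is degraded in the vacuole in this mutant. The existing blots and images are sufficient for this analysis, and no signaling experiments are needed to assign the site.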